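An immunologist might assume that giving stimulated blood cells eight hours before blocking secretion will improve their interferon staining. In sooty mangabeys, however, the response starts quickly and soon wanes, so much of the protein has already left the cells. A real response looks deficient. More generally, a late negative cannot distinguish "never happened" from "already over".

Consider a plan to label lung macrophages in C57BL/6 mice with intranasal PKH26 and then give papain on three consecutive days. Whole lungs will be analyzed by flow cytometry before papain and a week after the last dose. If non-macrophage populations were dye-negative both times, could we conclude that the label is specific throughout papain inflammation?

Here too the second look comes after a burst of activity, when turnover may have removed its traces. Papain is the stimulus, and the week's wait matches the delayed block, although what would disappear is wrongly labeled cells. Specificity would be overstated.

There is a particular reason for suspicion. In dust mite-exposed BALB/c mice, dendritic cells acquire PKH26 transiently during challenge, possibly by engulfment, while monocytes and granulocytes remain negative. Whether papain does this needs testing, so the conclusion would cover only the two sampled days.

Add three or four labeled, papain-exposed mice when macrophage turnover should be greatest, provisionally a day after the first dose, and repeat after the last. Include labeled saline controls and an exposed mouse without dye. Define dendritic cells with the help of CD64 and MerTK, then report their labeled number and fraction, which should stay near control levels if the dye is specific. Use the pre-papain harvest to measure interstitial macrophage labeling, which does not signify failed delivery.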